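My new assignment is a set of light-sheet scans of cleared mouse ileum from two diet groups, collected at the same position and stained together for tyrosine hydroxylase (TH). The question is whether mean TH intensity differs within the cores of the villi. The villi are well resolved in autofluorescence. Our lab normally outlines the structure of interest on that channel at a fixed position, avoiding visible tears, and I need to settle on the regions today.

Cleared intestine can lose its outer muscle, along with the myenteric plexus, and still appear undamaged. That matters when the measured region is the outer wall, because a richly innervated layer silently drops out of it. Bright bundles arriving from the mesentery can also slip into such an outline. For that measurement, I would need a 3D surface inspection and trimming before trusting any mean.

My regions, however, are villus cores. They lie in the mucosa, on the luminal side, and contain neither the myenteric plexus nor the bundles on the outside of the gut. Neither structure can be accidentally included in or omitted from my outlines. The lab's normal approach fits, and I will use it.

1. I will have the files coded so that I cannot tell the diets apart.
2. I will go to the same predetermined position in each scan and sample villi by one rule, passing over those that are visibly torn or cut off by the image edge.
3. I will outline their cores on autofluorescence, leaving out epithelium and luminal contents. Using that channel keeps me from favoring brightly stained villi.
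4. I will page through the slices to confirm that each outline follows its core from base to tip.
5. I will mask the original TH channel and divide the summed intensity by the outlined volume.
6. I will combine the villi into one value per mouse, reveal the codes and compare the diets.

Intestinal position and staining run are already matched, so they need no further adjustment. I will report the outcome as mean TH intensity in villus cores. It reflects enzyme content as well as the amount of stained structure, so if anyone wants a conclusion about fiber density, I will also measure fiber length inside the same outlines.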